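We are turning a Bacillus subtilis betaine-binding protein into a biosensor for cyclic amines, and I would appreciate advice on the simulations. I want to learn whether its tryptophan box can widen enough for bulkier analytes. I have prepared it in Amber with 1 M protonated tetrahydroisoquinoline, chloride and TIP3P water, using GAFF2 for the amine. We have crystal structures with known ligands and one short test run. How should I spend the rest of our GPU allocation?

Before spending it, find out whether the amine is actually dispersed. It is natural to expect cations to avoid one another, but molar salt screens their repulsion within a few ångströms, and their rings may stack. Your protein would then encounter fewer free probes than you intended, and you could wrongly conclude that the site cannot widen.

1. Use the test run to obtain cluster sizes and a radial distribution function for the benzene ring centres. Look for long-lived stacks and a tall peak between 3.5 and 6 Å. If mixing is already good, skip to step 5.

2. Hold a dummy atom with no charge at the centre of each probe's aromatic ring. Set the dummy pair interaction to U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], using ε = 0.0001 kcal/mol and Rmin = 12 Å. Enter 6 Å in the Amber parameter file, which expects Rmin/2.

3. Use ParmEd's changeLJPair to zero every pairing of the dummy with another atom type. Otherwise it will push against water and the very tryptophans you want it to visit.

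4. Rerun the test. The stacking peak should vanish, with the function approaching one at longer distances. Do not skip this, because the parameters rest on limited experience with isoindoline and say nothing about real solutions.

5. Collect ten 20 ns replicas, excluding the first half of each for mixing. Run a separate set with neutral acetonitrile, which may reveal different shapes. This targets side-chain movements, and domain opening may take longer.

6. Cluster by the RMSD of the tryptophan side chains, including rare clusters in your review. Judge widening by volume, distance across the box and appearance. Then redock your known ligands, aiming for an RMSD under 2 Å.

When interpreting the results, remember that the added repulsion may stop two amines from occupying the site together.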